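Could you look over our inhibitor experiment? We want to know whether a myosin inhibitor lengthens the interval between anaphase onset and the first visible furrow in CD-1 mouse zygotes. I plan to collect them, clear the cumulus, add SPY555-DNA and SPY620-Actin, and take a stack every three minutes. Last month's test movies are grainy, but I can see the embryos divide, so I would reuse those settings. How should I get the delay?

A quick analysis could date the furrow too late, because a faint cortex hides the first shallow indentation. That error could be larger in slowly furrowing embryos, inflating your delay.

Improve the labeling first by removing the zona pellucida. Although it is porous, zygotes reportedly stain far better without it. This is a single group's qualitative finding, so confirm it with a few intact siblings imaged identically below saturation.

1. Treat both inhibitor and vehicle groups with acid Tyrode's, a few embryos at a time, only until the zona vanishes. Wash promptly and gently in several changes of KSOM.
2. Label for 1.5 hours in the incubator in 500 µL KSOM without oil, using SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000.
3. Mount with each dye at 1:1,500, then add oil.
4. Choose new exposures on zona-free embryos. Last month's could clip the signal and deliver needless light.
5. Check cleavage timing against unstained controls, including acid-treated ones.

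Then subtract anaphase time from furrow time for each embryo and compare the groups.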